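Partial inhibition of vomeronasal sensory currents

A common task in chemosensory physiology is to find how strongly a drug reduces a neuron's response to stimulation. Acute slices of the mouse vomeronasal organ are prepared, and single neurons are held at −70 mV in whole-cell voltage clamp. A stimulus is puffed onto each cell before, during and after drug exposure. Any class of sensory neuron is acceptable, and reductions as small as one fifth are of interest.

The usual stimulus is 1:100 urine, which activates many neurons but gives only about 2–4 pA. A 20% block is then under 1 pA, comparable to the noise.

Use 10 nM 17β-estradiol 3,17-disulfate (E1050) instead, and plan around 500 pA in responsive cells. The same block becomes about 100 pA. The price is screening, since responders may number from roughly one in ten to fewer than one in a hundred.

1. Dilute a DMSO stock on the day, matching vehicle across solutions.
2. Search the apical layer with focal 5 s pulses.
3. Repeat pulses in vehicle to establish the recovery interval, rundown and coefficient of variation (CV).
4. Choose n pulses per condition so that CV × √(2/n) is below about 0.07.
5. Calculate 1 − I(drug)/I(control) within each cell, and confirm recovery on washout.

Evidence for the large amplitude is limited to one laboratory and genetically altered mice, so confirm it with your own animals and internal solution first. Report any IC50 as apparent unless direct channel block is tested separately.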